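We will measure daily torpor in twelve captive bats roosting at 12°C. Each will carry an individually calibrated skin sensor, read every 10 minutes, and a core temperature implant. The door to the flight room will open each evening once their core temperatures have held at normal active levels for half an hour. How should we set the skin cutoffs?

Comments: Disagreement between sensors is the obvious worry, but individual calibration covers it.

Using each animal as its own standard fails if the standard shifts with the response. In immunology, a displayed protein fragment's increase is understated when divided by the total of its carrier molecule, which can also rise, probably because fragments are in short supply. Likewise, wild bats can emerge cold, so a pre-emergence anchor can conceal torpor.

That requires an animal still cold when the anchor is read. Our door opens only after independently measured rewarming, so the usual anchor serves.

1. Take each bat's skin temperature just before the door opens.
2. Subtract 3°C.
3. Score two or more consecutive readings below that cutoff as torpor, and sum the minutes daily.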